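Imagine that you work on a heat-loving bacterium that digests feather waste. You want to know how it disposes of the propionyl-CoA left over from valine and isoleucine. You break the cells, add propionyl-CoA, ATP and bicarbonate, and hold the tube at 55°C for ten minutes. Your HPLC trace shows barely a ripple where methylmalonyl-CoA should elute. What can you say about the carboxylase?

You can say very little yet, because you may be filling a leaking bucket. Hot extract can hydrolyze the product, and your UV detector cannot see the acid that is released. With steady production and a loss constant k, the fraction remaining is (1 − exp(−kt))/(kt). Suppose the half-life is thirty seconds. After ten minutes, you would see less than a tenth of what was made. You can estimate your own k by adding authentic thioester to the hot extract and timing its decay.

Now, where did the carbon go? You may want to say succinate, but hydrolysis can get there before the mutase does. Look first for the product's own acid, methylmalonate.

So supply carbon-13 bicarbonate and take a time course. Dry the stopped samples, with no hot acid, derivatize with MTBSTFA, and run GC-MS. Locate methylmalonate with a standard, since succinate has the same mass. Take the signal at 290 and subtract about a quarter of the signal at 289 for natural isotopes. If the remainder climbs, and needs both ATP and propionyl-CoA, you have evidence of carboxylation, though not yet a rate.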